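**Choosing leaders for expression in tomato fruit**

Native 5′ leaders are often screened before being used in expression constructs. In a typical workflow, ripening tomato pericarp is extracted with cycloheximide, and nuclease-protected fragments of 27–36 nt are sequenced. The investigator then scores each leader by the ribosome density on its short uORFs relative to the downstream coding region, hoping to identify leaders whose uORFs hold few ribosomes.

For this purpose, widen the excision to 20–38 nt. Ribosomes awaiting an A-site occupant yield 21–25 nt fragments even when cycloheximide is used. Their abundance differs among laboratories, being commonly low but reaching about half. Because they can concentrate near initiation codons (and, in one laboratory's experience, at stops and within leaders), the narrower window probably depresses uORF scores, though possibly very little.

Reports are inconsistent, and tomato may differ. Establish that the short reads show triplet phasing, score every leader with long and then pooled footprints, and take the change as its bias.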